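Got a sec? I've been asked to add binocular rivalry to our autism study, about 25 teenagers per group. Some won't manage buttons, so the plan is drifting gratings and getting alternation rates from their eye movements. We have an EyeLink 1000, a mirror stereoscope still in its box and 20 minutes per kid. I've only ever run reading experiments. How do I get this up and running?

Unbox the stereoscope first and check that the EyeLink can track one eye, since ordinary mirrors can block its view. If not, use infrared-transmitting cold mirrors or try red/cyan glasses.

- In PsychoPy, start with 10° gratings at 0.5 cycles/degree, drifting horizontally in opposite directions at 6°/s. Add matching frames for fusion, but no fixation dot, which suppresses nystagmus.
- Allow eight minutes for stereo screening, alignment and calibration, then run six one-minute trials with rests.
- Add two minutes of real direction reversals, one slow and one fast, to check that scoring works equally well in both groups.
- Remove blinks and saccades, smooth horizontal velocity over 200 ms, and count sign changes lasting at least 400 ms per usable minute.
- Plot scored against real reversal rates, since scoring can overcount slow switchers and undercount fast ones. If both groups share a line with slope below 1, your group difference is probably understated, so also report it divided by that slope.

Pilot on five adults pressing buttons, then a couple of teenagers. Sending families setup photos beforehand saves settling time.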